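In confocal studies of root canal disinfection, red signal after SYTO 9/propidium iodide staining is usually read as dead bacteria. That reading is unsafe in dentin exposed to sodium hypochlorite (NaOCl). Root dentin prepared with NaOCl plus EDTA fluoresces red after staining even when it has never been inoculated, and more strongly with frequent NaOCl use. Any red background raises red/total fluorescence, so that ratio may overstate killing.

In dentin prepared with NaOCl plus EDTA, judging from illustrative images, the staining covers intertubular dentin near the canal, then fades and becomes confined to peritubular dentin with depth. Background also occurs when EDTA-prepared roots meet NaOCl only as the test treatment, though this rests on unquantified observation of infected roots.

Leave NaOCl out of specimen preparation. A workable method is to irrigate with saline between files, remove the smear layer with sonically activated 17% EDTA, and rinse with ultrapure water. Dentin prepared this way still supports bacterial colonization. When NaOCl is the treatment, distinguish dentin background from bacterial signal before scoring killing, although there are no standard criteria for doing so.

NaOCl dissolves organic matter and EDTA chelates calcium, so a possible explanation is that they leave a porous matrix that retains dye. Treated dentin might instead autofluoresce or expose native nucleic acids that bind propidium iodide. Omitting NaOCl from preparation and running treatment-matched uninfected controls make sense whichever cause is right.

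To check your treatment, image uninfected, EDTA-prepared dentin with and without NaOCl, before and after staining, at identical settings. Extra red before staining suggests autofluorescence, while extra red only afterward suggests dye binding.

Where background appears, the first thing to try is using those uninfected specimens to estimate it and exclude it from scoring. Where the signals cannot be separated, confirm killing by culture, which does not depend on fluorescence.

The artifact occurs in extracted human root dentin after NaOCl plus EDTA preparation, or after 3% NaOCl treatment of EDTA-prepared roots, though it may not be evident in every workflow. NaOCl without any EDTA, other dyes and other oxidizing irrigants are untested, so give them the same control without assuming that they are either affected or safe.

By default, prepare roots without NaOCl, put uninfected roots through every treatment, and count red signal as killing only after accounting for the dentin background.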